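When you image muscles during optogenetically triggered rolling in Drosophila larvae, you might expect to see contraction and relaxation equally often. With nociceptors activated through the objective, however, about four in five rolls show the facing muscles contracting into the C-bend. Only the remainder show them relaxing out of it. Clockwise and counterclockwise rolls are about equally common, so balanced directions do not mean balanced phases.

This holds for second instar larvae expressing ChR2 in class IV nociceptors, mounted in a water-filled agarose well and lit from below at 488 nm. Whether it extends to other stages, opsins, mounts or lighting isn't established.

Larvae roll toward the side receiving nociceptive input, so one guess is that nociceptors nearest the light are activated more strongly. But the lit side is also the lower, glass-facing side, so gravity or surface contact could set the orientation instead.

For muscle recruitment timing, start with the usual nociceptor activation through the objective and analyze only contracting views. It is working if you can identify muscles as they brighten and shorten, and their onset order repeats across rolls. Expect only a small fraction of larvae to roll, and do not count on these views to show when activation ends. They may also miss muscles active in the opposite phase, such as some transverse muscles.

If you need relaxation, check your setup first.

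1. Score the visible phase in about 20 pilot or existing rolls. If the phases are balanced, keep your setup.
2. If relaxing views are rare, try stimulating from the far side. The 488 nm imaging light also excites ChR2, and whether you can dim it enough isn't established. A reversed skew means light placement can select the phase, while an unchanged skew leaves the cause open.
3. If you still lack relaxing views, first try collecting more rolls, which does not depend on the cause. An untested starting budget is about six rolls per relaxing view, and many more larvae than that.
4. If that is too costly, the first alternative trigger to try is activation of the downstream Goro command-like neurons, bearing in mind that some rolling pathways bypass them. Goro activation gives both orientations, but whether it yields more relaxing views isn't established. Repeat the 20-roll count and switch only if their share rises.

If your question is when muscles entering the C-bend turn on, keep the nociceptor trigger and use contracting views. If it concerns relaxation or opposite-phase activity, run the pilot and commit to the arrangement that supplies enough relaxing views.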